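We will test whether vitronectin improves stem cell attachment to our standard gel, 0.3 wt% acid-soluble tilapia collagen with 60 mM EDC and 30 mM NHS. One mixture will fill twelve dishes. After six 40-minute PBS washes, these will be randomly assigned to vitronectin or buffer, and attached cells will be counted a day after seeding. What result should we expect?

Leftover crosslinker could harm cells, but the six long washes address that. The recipe also uses a conventional reagent proportion, and conventions do not always give predictable properties in a particular material. In this collagen, stiffness loses its linear dependence on EDC at an NHS:EDC ratio of 0.5, for reasons unknown, which is why a stiffness series is made at 0.1.

That can mislead only if the conclusion relies on a modulus inferred from the dose. Here all twelve dishes come from one mixture, so whatever stiffness it reaches, both groups share it. Expect better attachment with vitronectin, since stem cells need an adhesive coating on gels of this kind. Keep the recipe and run the comparison as proposed.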